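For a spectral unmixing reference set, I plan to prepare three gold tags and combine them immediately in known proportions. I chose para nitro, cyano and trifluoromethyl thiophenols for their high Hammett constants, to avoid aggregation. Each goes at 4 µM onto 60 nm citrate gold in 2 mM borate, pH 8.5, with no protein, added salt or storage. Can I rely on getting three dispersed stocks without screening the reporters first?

Yes. Under those conditions, all three leave freshly coated gold dispersed, with plasmon absorbance like that of uncoated particles. Their σp values of 0.78, 0.66 and 0.54 lie far above the boundary near −0.2, and the differences among them do not affect how much absorbance you retain.

You also chose in the right order. Looking only for distinctive spectra might have led you to amino, hydroxy or methoxy, which aggregate this colloid. A measured volume of such a stock would not deliver the amount of tag you assumed.

For each stock, pipette 2 µL of a 2 mM acetonitrile solution of reporter into 1 mL of your buffered gold at 2.6 × 10¹⁰ particles/mL. Vortex it, give it 5 min on a rotator, and centrifuge for 10 min at 5,500 rpm, adjusted for your rotor. Redisperse in 1 mL of 2 mM borate. Record each stock alone to obtain the component spectra for unmixing.

Skip the reporter screen, and make your mixtures as soon as the three stocks are resuspended.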